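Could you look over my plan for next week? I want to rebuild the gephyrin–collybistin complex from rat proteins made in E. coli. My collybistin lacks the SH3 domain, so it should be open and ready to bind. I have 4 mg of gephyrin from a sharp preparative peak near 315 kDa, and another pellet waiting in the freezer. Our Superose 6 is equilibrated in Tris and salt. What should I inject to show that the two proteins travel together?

Most people would mix that clean peak with collybistin and inject it. Expect two separate peaks if you do. Your pool contains trimers, in which the E-domain dimerization needed for assembly is probably suppressed, and deleting SH3 does not overcome this.

When you purify the second pellet, save the higher oligomers near 1.2 MDa separately, even though they look like aggregate. Also dissolve dried Folch fraction I brain lipids in buffer with 1% dodecyl maltoside (DDM).

Combine each gephyrin pool with collybistin, with and without lipid, using about 17 µM of each component. Leave the mixtures on ice for 30 minutes, spin them, and run them in reducing Tris, pH 7.5, with 150 mM NaCl. Include 0.01% DDM for lipid samples.

Look for both proteins on gels of the void fractions. Higher oligomers should assemble unaided, trimers should need lipid, and higher oligomers with lipid should yield most. Run each protein alone with the same micelles, since lipid itself shifts collybistin. Void elution will not tell you the true mass or stoichiometry.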